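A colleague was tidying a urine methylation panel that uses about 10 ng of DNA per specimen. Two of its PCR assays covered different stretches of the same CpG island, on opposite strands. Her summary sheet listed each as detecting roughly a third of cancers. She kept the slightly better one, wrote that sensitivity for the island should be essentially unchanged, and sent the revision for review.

Scarce urine DNA holds few tumor copies, and after fragmentation and bisulfite conversion each region and strand is sampled separately. These assays may therefore detect quite different patients, and the deletion could cost about 15 percentage points. Before cutting, calculate U = a + b − ab/N, where the assays detect a and b of N cases. Forecast the pair as M + 0.7(U − M), with M the larger count. Do likewise for controls, whose false positives add up too. The 0.7 is thinly supported, so let her patient-level calls decide.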